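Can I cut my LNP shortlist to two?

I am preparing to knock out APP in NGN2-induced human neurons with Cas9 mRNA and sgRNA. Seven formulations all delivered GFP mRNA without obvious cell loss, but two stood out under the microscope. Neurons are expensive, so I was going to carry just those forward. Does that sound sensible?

You could be throwing away your best editor. Particles that excel with short GFP mRNA can fall behind much dimmer ones when carrying long Cas9 mRNA plus guide. It is unclear how common that is, so test all seven at small scale.

Give each the same Cas9 mRNA and modified APP guide at equal masses, using at least three wells at both a standard and a reduced dose. Sequence after roughly two weeks, then compare mean indel fractions and viability within each dose. Shorten your list on those results, and verify the leader with new particles and neurons.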